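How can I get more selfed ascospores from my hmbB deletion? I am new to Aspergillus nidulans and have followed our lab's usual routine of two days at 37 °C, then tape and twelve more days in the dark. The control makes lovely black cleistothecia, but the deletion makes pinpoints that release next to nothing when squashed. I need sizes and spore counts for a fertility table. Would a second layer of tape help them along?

Leave the tape off altogether and pour deeper agar, 40–45 mL in a 9 cm dish. You need both changes, since this deletion also fruits poorly on unsealed plates of normal depth. Unlike your tolerant control, it seems to want only moderate oxygen restriction.

Pick from the colony's rim, where the occasional full-sized cleistothecia develop, and tabulate them apart from the pinpoints. Abundant spores take four to six weeks, but choose four if you need any alive. This has not been widely tested, so run your old setup next to it.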